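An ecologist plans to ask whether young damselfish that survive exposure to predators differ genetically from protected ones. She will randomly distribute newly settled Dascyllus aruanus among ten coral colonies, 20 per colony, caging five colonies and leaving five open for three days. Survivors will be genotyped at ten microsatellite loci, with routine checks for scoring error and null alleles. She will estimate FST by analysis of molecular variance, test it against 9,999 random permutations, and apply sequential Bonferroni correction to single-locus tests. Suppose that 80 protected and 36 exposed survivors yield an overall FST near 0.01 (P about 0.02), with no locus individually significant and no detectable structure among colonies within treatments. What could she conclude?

FST here responds to allele frequency differences between the two groups of recovered fish. If predators took fish without regard to genotype, both groups would remain random samples of the stocked pool. The estimate would then scatter around zero, reaching the observed value only about 2% of the time.

Unequal sample sizes might seem able to produce the signal, since 36 fish miss more rare alleles and give noisier frequencies than 80. However, the variance estimator accounts for sample size, and every permutation retains the split of 80 and 36, so that noise is already in the null distribution. The imbalance reduces power and would distort raw allele counts, but does not create significance in this test.

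Chance clustering of relatives on particular corals could also mimic a treatment effect, but random stocking and the absence of detectable colony structure make that unlikely. Movement is another possibility, because open colonies can lose or gain fish. This species is strongly site-attached, and newcomers would have to be both numerous and genetically distinct to generate the signal. Over three days on separated colonies, predation is the likeliest cause of the extra losses, although disappearance is not direct proof of it.

She could conclude that exposed survivors differ slightly but significantly from protected ones, which is modest evidence that loss under predator exposure was nonrandom with respect to genotype. The lack of individually significant loci is consistent with this, because the overall test pools small differences while corrected single-locus tests have little power. The result does not show that the microsatellites themselves are under selection or identify a protective trait. Differential survival among families or larval sources would be enough to explain it.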